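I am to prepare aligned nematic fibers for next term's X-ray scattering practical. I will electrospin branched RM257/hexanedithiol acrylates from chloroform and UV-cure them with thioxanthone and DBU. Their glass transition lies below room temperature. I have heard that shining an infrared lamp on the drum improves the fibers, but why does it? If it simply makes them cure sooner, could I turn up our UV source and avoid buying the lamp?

The benefit is established for this mixture, but its cause is not. Warming the collector with infrared improves both fiber definition and mesogen alignment. It might speed curing, or it might speed drying, in which case solvent, feed rate and flight distance would matter more. I therefore have no grounds to treat extra UV as a substitute, and I will buy the lamp.

First I need a network that retains alignment for the students to see. I will blend precursor lengths so that (4 − 3R)/(2Mn + RM) comes to about 1.15 mmol/g. Here Mn is the mole-weighted mean precursor molar mass and M is the tetrathiol molar mass, both in kg/mol, while R = 2 × (moles of tetrathiol)/(moles of oligomer). Near 0.4 mmol/g, the samples would be essentially unaligned.

For branching, I will combine the precursors and PeTT cold in dichloromethane, add DBU, and stir at 40 °C for 24 hours, with R under 0.5 to prevent microgels. My spinning solution will start at 0.3 g/mL in chloroform, higher if the precursors are short, with thioxanthone at 8–16% and DBU at 12–20% of the oligomer mass.

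The chamber will be at 26 °C, and a 250 W infrared lamp will hold the drum surface near 50 °C. I will use a 0.51 mm needle, 1 mL/h, 20 kV and a 20 cm gap, with the 3 cm diameter drum at 5000 rpm.

To check our rig, I will spin part of that solution with the lamp off and everything else unchanged. After washing both mats in dichloromethane, I will compare shape by electron microscopy and alignment by polarized microscopy. A worse heated mat calls for a lower temperature, and two poor mats call for adjusting initiator, UV and crosslink density. Otherwise I will make the class samples on the warm drum, leaving the 365 nm source at 0.4 W/cm².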